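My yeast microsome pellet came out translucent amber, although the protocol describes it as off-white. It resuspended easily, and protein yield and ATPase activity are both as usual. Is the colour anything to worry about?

No, with normal yield and activity, your prep is fine to use. Microsomal pellets are often translucent and amber, because tightly packed membranes scatter little light and contain cytochromes and flavins. The shade varies with strain, medium, growth phase and how hard the pellet was spun, so the protocol's "off-white" is only a rough guide. Carry on as usual, and snap-freeze single-use aliquots for storage at −80 °C.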